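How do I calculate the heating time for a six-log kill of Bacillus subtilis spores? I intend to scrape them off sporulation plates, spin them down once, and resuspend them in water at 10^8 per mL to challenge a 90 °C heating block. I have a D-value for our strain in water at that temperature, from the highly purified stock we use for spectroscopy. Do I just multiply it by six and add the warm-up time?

Get the time from spores prepared the way you will use them. In a dense suspension at 90 °C, crude plate-grown B. subtilis takes longer to die than purified material from the same harvest, so your calculation could leave you short. There is no established multiplier to correct it. Survival curves can also bend, which makes six times D unreliable.

Grow two separate harvests. Give half of each your single spin, and give the other half the spectroscopy cleanup. Keep any preheating, the storage time and the starting viable counts alike. Heat them side by side in water, plate at intervals, and find where each count actually reaches 100 per mL. Budget several days, plus about a week for purification.

If the times sit together well inside your safety margin, one curve covers both preparations. If the harvests tell different stories, go with the slower curve while you test more. If cleanup shifts the time beyond replicate scatter, start by trying the slower preparation's time with a written, unchanging wash routine. Confirm six logs in your own block and tubes, warm-up included, and then use that hold.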